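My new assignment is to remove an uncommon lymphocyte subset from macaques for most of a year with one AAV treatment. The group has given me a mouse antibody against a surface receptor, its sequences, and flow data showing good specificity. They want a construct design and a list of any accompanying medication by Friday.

Does mouse origin force me to reengineer the antibody or suppress immunity? It need not. The familiar rapid losses involve highly mutated HIV antibodies, which may be poor guides. Grafting could weaken binding, and drugs would disturb the lymphocytes I'm studying.

I'll propose a drug-free pilot with intact mouse variable domains on rhesus IgG1-LS, three miR-142 target sites, and intramuscular AAV9 at 3 × 10^12 genome copies/kg. Depletion can last around nine months this way. Generality is unproven, so I'll watch for anti-drug antibodies rising as expression collapses and targets reappear.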